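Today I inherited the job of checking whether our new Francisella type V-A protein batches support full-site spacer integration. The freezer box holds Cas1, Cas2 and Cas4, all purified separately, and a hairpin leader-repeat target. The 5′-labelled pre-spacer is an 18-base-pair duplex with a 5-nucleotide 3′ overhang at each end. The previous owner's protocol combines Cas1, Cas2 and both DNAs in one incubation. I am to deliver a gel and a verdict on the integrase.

A hasty verdict would count any larger band as full-site integration, when it might represent joining at only one end. I need the hairpin target and size markers to tell those products apart.

Does the single incubation need changing? Order matters when long overhangs must be trimmed by separately purified type V-A Cas4. Cas1 can block that nuclease, so Cas4 has to meet the DNA first. But my substrate spans 18 + 5 + 5 = 28 nucleotides, within the preferred 27–29, and its overhangs are within the preferred 4–6. There is nothing to trim. Free Cas4 could even damage it, since overhangs below 3 do not support full-site integration. I will follow the existing protocol and leave Cas4 in the freezer.

1. I will make up 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.
2. I will combine about 10 nM labelled pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin target. Keeping Cas2 in excess favours joining at both ends.
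3. Beside that tube I will set up one without protein and one without target, so that I can recognise bands unrelated to integration into the hairpin.
4. I will incubate all of them for 30 minutes at 30 °C.
5. I will stop the reactions with EDTA and proteinase K.
6. I will run denaturing PAGE with markers, having worked out the expected half-site and full-site lengths from the target map.

A target-dependent band at the full-site length will pass these Cas1 and Cas2 batches. If it is missing, I will check annealing, the target and the proteins themselves. My report will make no claim about Cas4, because this substrate does not test it.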